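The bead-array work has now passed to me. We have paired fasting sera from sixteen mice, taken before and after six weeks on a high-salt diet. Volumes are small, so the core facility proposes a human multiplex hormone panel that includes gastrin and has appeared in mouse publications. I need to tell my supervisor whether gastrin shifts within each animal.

Pairing will not help me if the beads cannot see mouse gastrin. A human assay can miss a real elevation despite earlier use in mice. That evidence is slim and comes from ELISA, so I will check this panel directly. I need sera from several established hypergastrinaemic mice and matched normals, as well as spikes and dilutions, since recovering human peptide proves nothing about the mouse hormone. Unless those groups separate by approximately the known margin, I cannot interpret flat pairs, and I will save our serum for a mouse-validated radioimmunoassay.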